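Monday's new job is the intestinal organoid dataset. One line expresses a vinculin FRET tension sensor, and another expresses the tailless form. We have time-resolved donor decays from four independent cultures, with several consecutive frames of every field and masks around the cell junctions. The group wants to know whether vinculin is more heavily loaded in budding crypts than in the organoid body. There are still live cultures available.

Donor lifetime rises when force pulls the fluorophores apart, but it also depends on the construct and its surroundings. Tailless controls normally read shorter than their sensors. Two nuclear envelope sensors in mouse embryos show the opposite order, on slender evidence and for unknown reasons. I can't borrow a correction from that, and I can't assume that subtracting tailless leaves pure force.

The baseline therefore gets most of my effort. I'll see whether tailless occupies the same junctions as the sensor, then compare means, since their spreads could match even if everything works. Tailless should read alike in crypt and body. If both constructs shift together, I'll suspect an artefact.

I need donor-only organoids too. They should read longest and allow E = 1 − τ(sensor)/τ(donor-only), although they say nothing about zero force.

The spare cultures will get Rho-kinase inhibitor or vehicle. Relaxation should shorten the sensor's lifetime. I'll stretch others and examine both mean and variance. A properly localised, stable, shorter-lived control becomes my baseline if the relaxed sensor approaches it, even partly. A reversed order alone wouldn't demonstrate compression or a broken sensor.

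All this depends on the fits. Organoids autofluoresce, and averaging in that fast decay would mimic low tension. For each entire field I'll fit A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the measured instrument response, using Poisson maximum likelihood. If two components aren't justified, I'll use one.

Each junction is short of photons, so I'll sum its frames, sacrificing quick fluctuations, and lock τauto and the response to the field's values. Only A, B and τsignal stay free, and τsignal is my readout. Late background biases it upward, so I'll scan window end points and apply a single automatic goodness-of-fit cutoff rule throughout.

I'll report relative tension between crypt and body from the same sensor, with cultures as replicates and no piconewton values.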